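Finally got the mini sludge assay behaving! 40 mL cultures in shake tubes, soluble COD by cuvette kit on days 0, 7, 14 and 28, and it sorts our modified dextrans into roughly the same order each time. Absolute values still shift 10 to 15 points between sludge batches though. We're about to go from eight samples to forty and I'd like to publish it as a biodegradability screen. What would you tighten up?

I'd first check that the ranking reflects biodegradation, since soluble COD loss includes sorption, particularly for cationic or hydrophobic derivatives. Add a three-hour sample, sludge blanks and sludge-free controls, but these won't exclude fragments sticking to sludge or glass later. Your dextrans may be fine. To check, run six to eight spanning your range in sealed respirometers, measuring oxygen uptake and soluble COD or DOC in the same bottles. Stay near your assay's sludge loading, with enough headspace oxygen, since OECD 301F or 301B can miss slower degraders. Oxygen normally trails removal by 10 to 20 points because some carbon becomes biomass. If the gap is much larger, suspect sorption and go by oxygen. Without that check, call it a removal screen.

A 10 to 15 point shift is unsurprising with sludge. Run unmodified dextran and two of your derivatives, one middling and one poor, in every batch. Report results relative to those alongside the raw values. Dextran will probably plateau early, so the middling one will tell you most.

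Standardise the inoculum too: same plant, washed twice, aerated overnight and dosed at fixed suspended solids. Keep the dose you've validated, and fix the starting COD and filter type. Check dissolved oxygen early on, and weigh tubes so you can replace evaporation before sampling.

For the forty, use randomised triplicates, and repeat the original eight across at least three sludge batches, reporting rank correlations and between-batch standard deviation. If close neighbours swap places, publish fast, intermediate and slow classes. Cost out the cuvettes first, as five time points means 600 before controls. DOC is a good alternative if you have an analyser.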